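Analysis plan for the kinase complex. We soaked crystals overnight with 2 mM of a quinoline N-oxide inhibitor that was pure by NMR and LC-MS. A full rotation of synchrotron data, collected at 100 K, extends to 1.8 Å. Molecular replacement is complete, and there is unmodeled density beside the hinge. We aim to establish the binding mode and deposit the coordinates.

We will locate the ligand's oxygen from density before fixing its connectivity. Stock analysis shows only what entered the drop, and this oxygen can migrate to carbon, most likely giving the 2-quinolone. X-rays are the suspected cause, and the frequency is unknown. Either isomer could refine with tidy geometry and good correlation.

1. We will calculate a difference map without ligand or site waters, orient the ring by its shape and substituents, and exclude a flipped pose.
2. After refining the N-oxide, we will inspect its oxygen. A negative peak alone suggests loss. An accompanying positive peak 1.2–1.4 Å from a neighboring carbon suggests migration.
3. If migration is plausible, we will refine both isomers identically with separate restraints (N–O about 1.30 Å, C=O about 1.24 Å). Local peaks, oxygen B-factors relative to the ring and hydrogen-bond partners will decide, since R-free is too insensitive.
4. We will deposit the supported species under its own chemical definition, reporting what was added and what was modeled. An ambiguous map will mean retaining the N-oxide and stating the uncertainty.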